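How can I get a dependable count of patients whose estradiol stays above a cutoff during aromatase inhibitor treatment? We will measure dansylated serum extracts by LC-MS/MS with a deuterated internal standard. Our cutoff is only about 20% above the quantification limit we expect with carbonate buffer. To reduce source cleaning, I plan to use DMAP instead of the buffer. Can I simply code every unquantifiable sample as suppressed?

That coding only works if your actual quantification limit stays below the cutoff, and DMAP puts that at risk. Used alone, it takes away about a third of the dansyl estradiol signal. With noise unchanged, the limit climbs about 50%, well past your 20% margin. Some patients above the cutoff would then be counted as suppressed. The deuterated standard keeps measurable concentrations right but cannot make weak peaks quantifiable.

Switch to quinuclidine, which gives about the buffer's response with standards and works for dansylating serum extracts. Add 20 µL of dansyl chloride at 2 mg/mL to the dry extract, followed by 20 µL of quinuclidine at 1 mg/mL, both in acetonitrile. Give it 15 minutes at 60 °C, evaporate, dissolve in 40 µL of mobile phase, and inject 10 µL.

Changing the label to pyridine-3-sulfonyl chloride would make DMAP's penalty worse, at over half. DMAP's slight edge over quinuclidine is with the aryl fluoride MPDNP-F.

Use quinuclidine, set your limit in serum to account for the usual dansyl background and interfering peaks, and code samples as suppressed only when that limit is below the cutoff.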